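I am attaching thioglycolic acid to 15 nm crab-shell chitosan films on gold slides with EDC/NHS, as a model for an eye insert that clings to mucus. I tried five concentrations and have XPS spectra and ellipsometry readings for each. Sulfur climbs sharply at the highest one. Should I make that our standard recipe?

Check that the chitosan survived first. Excess thiol appears to displace such thin films and bind the gold, so that climb may signal coating loss. Compare each sample with a film treated only with buffer. Reject any that is thinner, especially if Au 4f has risen, and any with gold-bound sulfur near 162 eV. Thinning and rising gold come before that peak, so its absence clears nothing. Among intact films, multiply total sulfur by the 164 eV area fraction, and take the lowest concentration at which the result levels off.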